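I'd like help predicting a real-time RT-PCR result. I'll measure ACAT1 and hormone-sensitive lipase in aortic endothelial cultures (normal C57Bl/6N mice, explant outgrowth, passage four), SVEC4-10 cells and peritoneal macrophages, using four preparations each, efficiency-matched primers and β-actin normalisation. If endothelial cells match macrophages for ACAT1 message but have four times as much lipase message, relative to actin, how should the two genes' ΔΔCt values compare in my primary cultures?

With peritoneal macrophages as the calibrator, your primary cultures should give a ΔΔCt of about 0 for ACAT1 and about −2 for hormone-sensitive lipase. The lipase value will thus be two cycles lower.

For each preparation, ΔCt is the target Ct minus the β-actin Ct, and ΔΔCt is the endothelial ΔCt minus the mean macrophage ΔCt. With matched efficiencies close to 100%, relative expression is 2^(−ΔΔCt). Equal ACAT1 message gives a ratio of 1 and no shift. Four times as much lipase message is a head start of two doublings, so it reaches threshold two cycles earlier after normalisation. If you used the endothelial cells as the calibrator instead, the macrophages would read 0 and +2.

With explant cultures, it is natural to wonder whether macrophages carried over from the aorta could be supplying these transcripts. The amounts rule that out as an explanation. A normal mouse aorta contains relatively few macrophages, and they divide little and transfer poorly on trypsinisation, so few should remain by passage four. Even if they supplied 5% of the culture's actin message, at expression levels like those of your peritoneal cells they would account for only roughly 5% of the ACAT1 signal and about 1% of the lipase signal. That is less than a tenth of a cycle, within ordinary replicate scatter. Mixing in such cells would also pull the lipase ratio towards 1, so it could not produce a fourfold excess.

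Calculate the means and confidence intervals on the Ct scale, treating the four preparations as your replicates, and convert to fold differences afterwards. The SVEC4-10 cells get their own comparison against the same calibrator. For the primary cultures, expect values clustered around 0 for ACAT1 (onefold) and −2 for the lipase (fourfold).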